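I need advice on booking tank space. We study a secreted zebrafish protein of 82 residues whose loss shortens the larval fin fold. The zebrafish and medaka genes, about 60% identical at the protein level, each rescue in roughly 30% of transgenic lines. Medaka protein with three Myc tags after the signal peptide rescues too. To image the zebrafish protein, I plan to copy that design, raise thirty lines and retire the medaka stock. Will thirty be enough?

Keep the medaka stock, and divide those tanks among different constructs. Your zebrafish fusion could have no activity at all, in which case thirty lines would be no better than one. Proteins that substitute for each other can still differ at their ends and surfaces enough to respond oppositely to the same tag. Sequence identity offers no established safe cutoff.

Make your planned fusion, a single-Myc version and a C-terminal version. For a 95% chance of at least one rescuing line from a fully active construct, use n = ln(0.05)/ln(1 − p). Your p of 0.3 gives nine lines each after rounding up.

Measure fin folds alongside wild-type, mutant and untagged-rescue larvae, and check protein size and secretion. Abandon any design that several lines secrete intact without benefit. Convincing extracellular staining should not save it, because inactive protein can be delivered normally.

Should every zebrafish design fail, image the medaka fusion and label it a surrogate. Either way, check the location by blotting fractions from wild-type larvae with an antibody against the native protein, including compartment markers and a control for broken cells.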